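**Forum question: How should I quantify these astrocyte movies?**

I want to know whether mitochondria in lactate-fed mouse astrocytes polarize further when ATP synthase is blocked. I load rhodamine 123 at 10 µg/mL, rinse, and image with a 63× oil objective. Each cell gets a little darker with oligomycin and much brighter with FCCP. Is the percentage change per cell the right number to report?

**Best answer:** Report the change inside the nucleus, which follows cytosolic dye. Whole-cell readings assume quenching keeps mitochondrial brightness fixed, but oligomycin can lower it and imitate hyperpolarization.

Apply a spatial high-pass filter, then use a maximum projection across time to find nuclear patches always clear of mitochondria. Measure those in the original frames, subtract background, divide by baseline, and confirm that FCCP raises them. Plot filtered mitochondrial brightness alongside. Dimming there with a steady nucleus does not support hyperpolarization.

This artifact is established in insulinoma cells, so use that comparison to check your astrocytes.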